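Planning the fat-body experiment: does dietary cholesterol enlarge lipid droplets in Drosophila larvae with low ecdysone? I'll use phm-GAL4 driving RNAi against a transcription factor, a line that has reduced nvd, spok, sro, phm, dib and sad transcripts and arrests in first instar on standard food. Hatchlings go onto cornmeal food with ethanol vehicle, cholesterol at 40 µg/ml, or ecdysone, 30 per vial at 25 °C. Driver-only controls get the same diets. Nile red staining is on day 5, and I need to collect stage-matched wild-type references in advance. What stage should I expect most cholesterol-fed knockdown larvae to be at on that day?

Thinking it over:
My first instinct is that they will stay in first instar, because cholesterol enters upstream of all six affected enzymes. If the pathway were fully blocked, extra substrate would achieve nothing. But I only know that the transcripts are reduced. A gland making somewhat too little ecdysone would produce the same arrest as one making none, and so would a gland short of usable sterol. This transcription factor could well support sterol uptake or trafficking alongside the enzyme genes, so the arrest does not establish that cholesterol is useless.

Would 40 µg/ml add anything to cornmeal food? Flies cannot make sterols, and this diet supplies mainly plant and yeast sterols. That is adequate for a healthy gland, but added cholesterol provides a direct, readily used precursor. If the remaining enzymes are unsaturated, more substrate should increase output. Moulting is also a threshold event, so a modest gain could change the stage entirely, especially in larvae that keep feeding for days.

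I should not stretch that into full rescue. Controls at 25 °C will be wandering or pupariating by day 5, whereas the knockdowns still have several weakened steps, and the driver stays active as they grow. Each moult should come late, with the larger hormone demand of pupariation hardest to meet. The ethanol is unlikely to shift staging much and is matched anyway, while the ecdysone arm bypasses synthesis and cannot predict the response to precursor.

I expect most cholesterol-fed knockdowns to have escaped first instar, with second instar my best single guess and some reaching third. I am only moderately confident, since a severe enzyme bottleneck could still hold them back. Escape would matter because droplets could enlarge through developmental progress and be credited to cholesterol directly. I'll collect references for all three instars, weighted towards second and early third, and stage each stained larva by its mouth hooks and spiracles so that I compare like with like.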